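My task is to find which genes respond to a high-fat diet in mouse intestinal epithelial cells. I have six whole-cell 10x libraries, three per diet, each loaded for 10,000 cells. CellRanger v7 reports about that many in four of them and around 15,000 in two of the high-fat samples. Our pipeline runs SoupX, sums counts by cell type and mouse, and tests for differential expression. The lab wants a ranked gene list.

I should cap the two large libraries with `--force-cells=12000` before SoupX, provided their log UMI histograms show a separate low peak. That peak probably holds empty droplets or damaged cells, which can drive estimated contamination to several times its proper value. Both libraries belong to one diet, so excessive subtraction could pass for a dietary response, and summing counts afterwards would not undo it.

After capping, I need to see the low peak reduced but still present. If it is missing, real cells may be missing too, and I will move up to 14,000. I will then choose a separate UMI cutoff for each library at the minimum between its peaks. Provisional clusters will tell me whether anything below has distinctive markers and deserves to stay.

The remaining cells get reclustered and passed to `autoEstCont` alongside all raw droplets. Support for this procedure is narrow and may not extend to gut, so I will compare estimates at several caps and revisit the calls if they stay far above 10%. Only then will I correct counts and test diet.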